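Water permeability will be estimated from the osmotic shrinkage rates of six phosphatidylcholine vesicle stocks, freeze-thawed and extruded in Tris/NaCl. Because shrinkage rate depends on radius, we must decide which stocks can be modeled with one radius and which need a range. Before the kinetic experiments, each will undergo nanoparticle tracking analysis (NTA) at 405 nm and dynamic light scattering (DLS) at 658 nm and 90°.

Model selection will use DLS together with the unconverted, number-weighted NTA distribution. We will not apply thin-shell intensity weighting, because in such vesicles it brings the means little closer and understates the spread relative to DLS. It could push a polydisperse stock under the conventional 0.1 cutoff and wrongly justify a single radius.

Three 1 min DLS acquisitions per stock will be fitted by cumulants for diameter and polydispersity index (PDI). Three 30 s NTA recordings will follow, with short tracks omitted. Iterative maximum likelihood estimation will proceed from a uniform distribution until chi-squared between the observed and predicted mean squared displacement histograms changes by less than 1%. The resulting mean will be checked against the DLS diameter, and the relative variance (variance/mean²) against PDI. Agreement will count as consistency between instruments, without establishing the true width.

Stocks with both PDI and unconverted relative variance below 0.1 will receive the single-radius permeability fit. All others will be fitted with a distribution of radii.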